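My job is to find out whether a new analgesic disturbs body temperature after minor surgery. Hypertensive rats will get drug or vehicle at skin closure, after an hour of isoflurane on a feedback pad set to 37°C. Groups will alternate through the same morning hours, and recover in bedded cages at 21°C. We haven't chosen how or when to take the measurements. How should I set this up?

The daily temperature rhythm would be most people's concern, but alternating the groups spreads it evenly between them.

The more awkward feature is that observation begins at a handover, when a device stops regulating something and the body has to resume. If the body's own control lags, there will be a temporary excursion in every group. Sparse measurements can miss it altogether, and measurements in one group alone can pin it on the treatment.

The handover here is from pad to rat. Anesthesia increases heat loss through the skin and lowers heat production, and regulation probably remains weak after waking. If I began rectal checks at two hours, I could miss the lowest point and clear a drug that deepens it. If I compared treated rats only with their own baselines, I could blame a harmless drug.

I should expect vehicle rats to reach roughly 34.5°C about 45 minutes after going into those cages, then recover over a few hours. Neither the pad nor the rapid elimination of isoflurane prevents that dip.

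I'll implant loggers well beforehand, sample every five minutes through 24 hours, and record the air temperature beside the cages. Because warming can hide a drug's effect on temperature, half of each group will recover unwarmed, with a preset threshold for rescue warming, while the other cages sit half over a 37°C mat for about six hours, longer if a rat cools afterwards. I'll pilot that arrangement with vehicle. Then I'll compare each animal's minimum, time to minimum and time below 36°C between groups, checking the absolute values as well.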